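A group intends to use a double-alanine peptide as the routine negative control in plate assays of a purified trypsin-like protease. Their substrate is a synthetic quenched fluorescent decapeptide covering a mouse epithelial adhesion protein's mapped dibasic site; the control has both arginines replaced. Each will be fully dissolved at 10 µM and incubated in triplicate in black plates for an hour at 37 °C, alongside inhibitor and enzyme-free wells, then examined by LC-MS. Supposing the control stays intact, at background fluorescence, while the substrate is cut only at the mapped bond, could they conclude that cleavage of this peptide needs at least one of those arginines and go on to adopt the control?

Fluorescence in these wells rises when the fluorophore is separated from its quencher, so by itself it reports a break somewhere between the two. Getting from there to an arginine requirement means knowing that the enzyme made the break, that it fell at the mapped bond, and that the dark control was available to the enzyme yet remained uncut.

The enzyme-free wells account for spontaneous breakdown, while the inhibitor wells and the use of purified protease support attributing the signal to the intended activity. LC-MS locates the cut from the fragment masses. It also deals with the main way a dark control could mislead, which is cleavage that yields no signal, for example outside the dye pair. In the outcome you describe, the control is directly seen to be intact.

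Replacing two charged residues with alanines could reduce solubility and make a peptide look resistant because it had precipitated, but both are fully dissolved at 10 µM. Inactive enzyme or unsuitable buffer cannot explain the result either, since the parent peptide is cut under the same conditions. The substitution could alter conformation, although a decapeptide is unlikely to have a stable fold that hides the site, and losing the basic side chain that a trypsin-like enzyme binds is the straightforward explanation.

That leaves the reach of the wording. Removing both arginines together cannot show which one matters or whether both do, but “at least one” claims neither. The conclusion is also confined to this peptide, so it does not depend on how the full adhesion protein behaves in mouse epithelium. Single substitutions or cell experiments would answer other questions. Very slow cleavage might emerge with much more enzyme or time, but the control only has to resist the conditions of the routine assay, which are the ones being tested.

So yes, given that result, they can conclude that cleavage of this peptide under these conditions needs at least one of those arginines, and adopt the double-alanine peptide as their negative control.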